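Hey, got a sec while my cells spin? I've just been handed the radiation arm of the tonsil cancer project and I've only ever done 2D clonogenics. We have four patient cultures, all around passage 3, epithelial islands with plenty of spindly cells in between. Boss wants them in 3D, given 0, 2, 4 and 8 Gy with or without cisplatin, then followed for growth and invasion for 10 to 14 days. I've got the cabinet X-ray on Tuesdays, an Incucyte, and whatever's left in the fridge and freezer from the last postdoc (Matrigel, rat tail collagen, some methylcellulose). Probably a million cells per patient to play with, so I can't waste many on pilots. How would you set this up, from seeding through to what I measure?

I'd use Matrigel for invasion and floating spheroids for growth. Skip the collagen: those spindly cells are probably fibroblasts, which can contract it, mimicking a response and wrecking the gel in about five days. Check a sample for cytokeratin and freeze backup cells.

Let the medium drive invasion. Separate some fibroblasts by brief differential trypsinisation and grow to 80 to 90% confluence in DMEM/F12 with 10% FBS. Spin and filter their medium, then mix 1:1 with complete Endothelial Cell Growth Medium 2.

On Friday, set 30 µL of 4 mg/mL Matrigel per flat well for two hours, add 10 µL more and inject 5,000 cells in 5 µL centrally before it sets. For spheroids, seed 2,000 cells per round-bottom low-attachment well with 0.24% methylcellulose and spin at 200 g for five minutes, adding 2% Matrigel if they stay loose. Eight conditions and six replicates of both take about 340,000 cells per patient. The gel setup is unproven beyond a week or with radiation, so first run a few wells per patient to the endpoint, at 0 and 8 Gy.

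On Tuesday, add cisplatin (saline stock, not DMSO) two hours before irradiating, with 1 to 2 µM as a starting guess. Use one plate per radiation dose, including a sham. Wash out after 24 hours.

Image daily on the Incucyte and change half the medium every three days. Measure size and invaded area relative to baseline, then finish with 3D ATP viability on the floating set and cytokeratin staining on the gels, since irradiated fibroblasts still invade. Sterilised cells can keep a spheroid looking large, so regrowth delay is your best radiation readout. Get each patient's HPV status, as positives are usually more radiosensitive.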